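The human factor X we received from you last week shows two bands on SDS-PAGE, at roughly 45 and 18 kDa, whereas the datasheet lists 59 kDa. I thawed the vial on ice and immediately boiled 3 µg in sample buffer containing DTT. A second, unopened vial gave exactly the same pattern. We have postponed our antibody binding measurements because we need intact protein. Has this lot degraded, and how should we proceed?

That pattern is what intact factor X should give with DTT, so it does not indicate degradation. The protein has a heavy chain and a light chain joined by a disulfide bond. Reduction separates them into your roughly 45 and 18 kDa bands, while the datasheet's 59 kDa describes the whole molecule.

You can go ahead with your binding measurements.

- For confirmation, run 3 µg without reducing agent, a few lanes away from any DTT. Expect one main band around 59 kDa or somewhat higher because of glycosylation. Substantial smaller bands in that lane would warrant sending the gel image and lot number to technical support.
- Keep DTT out of your assay buffers, and store the remaining protein in single-use aliquots at the datasheet temperature.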